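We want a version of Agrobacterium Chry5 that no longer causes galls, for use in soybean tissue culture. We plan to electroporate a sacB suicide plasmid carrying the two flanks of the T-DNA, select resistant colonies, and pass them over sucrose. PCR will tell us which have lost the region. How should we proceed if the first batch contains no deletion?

Most people would pick more colonies, but at the Chry5 T-DNA a suicide donor can give no detectable crossovers, and harsher sucrose selection cannot supply one.

Plate cells given no DNA, the donor, or a replicating plasmid with matching resistance on the antibiotic. Growth without DNA calls for another marker, and few replicating transformants call for better delivery. Test donor colonies by junction PCR, and carry any integrants forward.

With sound controls and no integrants, switch to a replicating pVS1 donor carrying spectinomycin resistance and GFP between the arms, and sacB and a red marker outside them. After antibiotic-free growth, select on spectinomycin plus sucrose and verify green, non-red colonies by PCR.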